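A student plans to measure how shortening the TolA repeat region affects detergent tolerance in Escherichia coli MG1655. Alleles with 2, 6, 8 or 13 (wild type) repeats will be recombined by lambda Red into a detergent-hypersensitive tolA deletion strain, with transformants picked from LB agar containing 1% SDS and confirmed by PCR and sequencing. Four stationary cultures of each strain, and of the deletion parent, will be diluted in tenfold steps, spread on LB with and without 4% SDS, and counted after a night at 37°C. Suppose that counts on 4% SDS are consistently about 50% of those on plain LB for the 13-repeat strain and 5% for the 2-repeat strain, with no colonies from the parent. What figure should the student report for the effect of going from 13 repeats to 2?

If this comparison gave a wrong answer despite clean controls, I would look first at picking the recombinants on 1% SDS. A clone could carry an unrelated tolerance mutation, which neither sequencing tolA nor plating the parent would reveal, and all four cultures would inherit it.

For that to be likely, though, the intended allele would have to give so little protection that recombinants needed a second mutation to form colonies. The 2-repeat strain plates at 5% on four times the selecting concentration, whereas the parent gives nothing, which fits a partly functional TolA that copes well with 1% SDS. Could that 5% itself be due to a suppressor? Spontaneous suppressors would arise at very roughly one per million cells or fewer, so even if only one true recombinant in a thousand survived selection unaided, those would still far outnumber recombinants that also carried a suppressor. Suppressors without the allele would fail the PCR check. The selection is therefore unlikely to have shaped the result.

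The student should report that going from 13 repeats to 2 lowers plating efficiency on 4% SDS about tenfold, from 50% to 5%, which is a 90% relative reduction under these conditions.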